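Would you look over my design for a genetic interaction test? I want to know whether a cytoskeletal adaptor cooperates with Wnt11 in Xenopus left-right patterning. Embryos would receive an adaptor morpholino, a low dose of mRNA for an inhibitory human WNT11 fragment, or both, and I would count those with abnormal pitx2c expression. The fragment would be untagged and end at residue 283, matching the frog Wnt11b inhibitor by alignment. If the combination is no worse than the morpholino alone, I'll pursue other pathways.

You could dismiss a real interaction because you had barely inhibited Wnt11. In mRNA-injected Xenopus embryos, human WNT11 ending at 283 is a weak inhibitor. Ending it at 271 makes it roughly as effective as the 282-residue frog inhibitor, even though this removes the conserved cysteine traditionally left near the end. The same shortening weakens the frog protein.

1. Build human 1–271, with a stop codon directly after the native sequence. Its performance at low doses isn't established, so run a pilot that includes your 283 construct.

2. Compare the two at equal doses beside full-length WNT11, an injection control and frog Wnt11b 1–282. Target dorsal mesoderm at the 4–8 cell stage, giving each side about 7–8 nl of 70 ng/µl mRNA. Include matched dilutions down to your intended dose.

3. At stages 30–32, record pitx2c as left, right, bilateral or absent. Don't pool the defects as "abnormal". The commonest defect under inhibition is absent expression, whereas excess Wnt11 mainly gives bilateral expression. Malformations and reduced β-catenin reporter activity occur with both full-length and shortened human WNT11, so neither can replace this score.

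4. Choose on function. Keep 283 only if it inhibits clearly and at least as well in your dose range. If 271 wins, test its specificity by attempting rescue with full-length mRNA, titrated because too much causes its own defects.

5. If both are weak, check protein abundance by western blot, then try more mRNA, other endpoints or a Wnt11b knockdown.

Then run the interaction test with the chosen inhibitor, at a dose that gives a small but clear increase in embryos lacking pitx2c.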